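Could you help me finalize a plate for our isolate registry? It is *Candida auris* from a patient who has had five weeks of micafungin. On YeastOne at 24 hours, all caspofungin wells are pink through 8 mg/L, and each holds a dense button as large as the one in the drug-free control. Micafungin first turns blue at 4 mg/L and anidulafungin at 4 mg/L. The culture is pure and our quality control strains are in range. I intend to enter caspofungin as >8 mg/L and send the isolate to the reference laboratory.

Go ahead with both. A pink caspofungin row misleads when wild-type *C. auris* is inhibited but still metabolizes enough to change the dye. In that case, the buttons shrink, and the MIC is taken at about 50% less growth than the control. Your buttons remain full-sized through the highest concentration, so the color reflects real growth and the usual reading holds.

1. Enter caspofungin as >8 mg/L. Add a note that the row was entirely pink with no reduction in growth.
2. Enter micafungin and anidulafungin as 4 mg/L each, using their normal color endpoints. Both meet the tentative CDC resistance breakpoint, so your interpretation does not rest on caspofungin alone.
3. Request *FKS1* sequencing or confirmatory susceptibility testing with the referral. Both values are well above the 0.25 mg/L screening level for a suspected mutation, although the plate itself cannot establish the genotype.
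4. Notify the treating team and infection prevention now that the isolate appears echinocandin resistant, with confirmation pending.

There is no need to delay the entry for another plate.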